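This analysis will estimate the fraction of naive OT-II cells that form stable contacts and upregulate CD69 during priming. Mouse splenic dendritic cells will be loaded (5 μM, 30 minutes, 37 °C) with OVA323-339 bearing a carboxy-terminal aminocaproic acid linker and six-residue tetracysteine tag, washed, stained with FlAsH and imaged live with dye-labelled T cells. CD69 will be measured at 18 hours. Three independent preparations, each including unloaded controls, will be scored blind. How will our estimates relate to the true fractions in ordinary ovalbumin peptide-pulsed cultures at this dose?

The tag would bias our estimates if it substantially altered binding to I-Ab or recognition by the OT-II receptor. However, the class II groove is open at both ends, and the linker places the tag and bound FlAsH beyond the recognised core, approximately residues 329 to 337. Loading at 5 μM also gives a strong stimulus, so a modest change in presentation should barely move either readout. We will read stable contacts and CD69 against the unloaded controls, using variation among the three preparations to express uncertainty. Our estimates should therefore approximate the true fractions in ordinary peptide-pulsed cultures at this dose, within normal experimental variation.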